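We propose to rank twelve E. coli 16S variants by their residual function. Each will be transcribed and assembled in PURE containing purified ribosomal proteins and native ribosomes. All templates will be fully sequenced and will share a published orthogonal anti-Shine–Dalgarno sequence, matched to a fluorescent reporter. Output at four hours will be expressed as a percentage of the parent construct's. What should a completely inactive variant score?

Review: Stray mutations are the usual objection to such a panel, and full sequencing answers it.

My concern is that the scale assumes the test material is the only source of signal, although a fully competent relative shares the reaction. A small contribution from that relative becomes large once it is divided by a weak reference. Your reference is a subunit assembled from unmodified RNA, which is less active than the native ribosomes around it. If they translate the reporter, a dead variant will score above zero, perhaps far above, and you could describe an essential nucleotide as merely helpful.

The expected score therefore depends on a measurement that belongs at the start of the proposal: how well native ribosomes read this Shine–Dalgarno (SD) site in your PURE, with your leader. The literature can't supply it, because laboratories disagree, spanning no detectable leak to about 10% of ordinary expression. Compare the candidate with a normal-SD reporter on native subunits alone, then repeat with the engineered parent, including a blank without 16S.

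If native output is appreciable, one alternative is to replace the site with the complement of the standard strong SD and complement the native anti-SD to match. Leak can then fall to assay background, near 2%, with better discrimination. It doesn't matter to your ranking that these subunits also translate other messages. Supply purified bS1, on which this pair depends strongly, and verify that native ribosomes ignore the new reporter before building all twelve variants.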